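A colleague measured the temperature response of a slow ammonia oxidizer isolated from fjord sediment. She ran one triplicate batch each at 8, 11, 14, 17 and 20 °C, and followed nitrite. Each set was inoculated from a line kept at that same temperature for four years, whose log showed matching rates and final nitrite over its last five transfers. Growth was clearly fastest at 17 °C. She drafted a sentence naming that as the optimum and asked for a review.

Report 17 °C as the optimum among the temperatures tested, with no further passages.

A single batch can mislead when cells from one stock are newly shifted to warmer conditions. They complete only a few doublings, and may grow quickly at first but slow over successive transfers. In that situation, one needs stable rates across at least three passages before naming an optimum.

Her cells underwent no such shift. Every inoculum came from a line that had lived at its test temperature for years, and the logs already show five transfers without a drop in rate or final nitrite. The measured batch simply continues a stable series. Repeating that series would spend months on a question her records have answered.

The ordinary analysis is therefore right. She should fit ln(nitrite) against time over the exponential portion for each bottle, then give the mean slope and its spread at each temperature. Her methods should state the history of the inocula and the 3 °C spacing, which limits how precisely the peak is located. The sentence can stand.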